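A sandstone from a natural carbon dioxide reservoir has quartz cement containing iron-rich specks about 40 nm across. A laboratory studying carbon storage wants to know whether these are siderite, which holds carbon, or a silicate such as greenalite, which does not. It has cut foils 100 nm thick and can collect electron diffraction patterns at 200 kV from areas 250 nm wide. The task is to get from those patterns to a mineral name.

Begin with what scatters. Treating a speck as a cylinder, its share of the sampled volume is (40/250)² × (40/100), or about 1%. Narrowing the beam still leaves 60 nm of quartz in its path.

Each crystal deflects electrons by its reciprocal lattice vectors g, and an electron can be deflected by both. Spots therefore occur at g(quartz), g(speck) and g(speck) ± g(quartz). Subtracting the first family leaves the third to be misindexed.

Both unwanted families require crystalline quartz, which low-dose work preserves. At 200–300 kV, quartz amorphizes sooner than siderite or greenalite. It follows that a suitable exposure leaves only g(speck), and this determines the procedure.

1. The exposure window is known from practice on chert, without measured thresholds, so test a spare speck. If both lattices fade together, use low-dose nanobeam diffraction on grains spanning the foil.
2. Because the change is permanent, first calibrate on fresh quartz (4.26 and 3.34 Å), image textures, measure valence with a defocused probe if needed, and take a reference pattern.
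3. Because all selected quartz contributes, illuminate all of it. Begin at imaging intensity and condense slowly if necessary, short of full focus. Check periodically, and stop when a halo near 4 Å replaces its spots while the speck's stay sharp. Note the dose, flux × time.
4. Orient the speck and record, by nanobeam if it is crowded. Tilting changes the path, so erase any fresh quartz. Blank the beam when idle.
5. Index angles and d = 1/|g| for several specks. Siderite has spacings of 3.59, 2.79, 2.35 and 1.73 Å. Greenalite requires both its 7.2 Å basal spacing and its distinguishing superlattice near 23 Å. Since 1/(2.3 nm) is 0.43 nm⁻¹, the camera length and beamstop must reveal that separation on edge-on plates.
6. At the reference tilt, g(speck) should be unchanged and the combination spots gone. New spacings of 2.97 and 2.53 Å suggest breakdown to magnetite.
7. Verify composition by X-ray spectroscopy. Amorphous silica still contributes silicon and oxygen, so silicon ratios require grains reaching both surfaces.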